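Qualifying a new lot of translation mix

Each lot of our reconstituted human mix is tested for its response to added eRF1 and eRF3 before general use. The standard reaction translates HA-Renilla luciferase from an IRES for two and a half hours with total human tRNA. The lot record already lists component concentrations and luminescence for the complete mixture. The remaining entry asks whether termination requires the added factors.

1. Judge the lot by product size. Light output may barely fall without release factors, probably because ribosomes read through the stop and make longer, active luciferase.

2. Count codons to the next in-frame stop and the transcript end. Multiply by 0.11 kDa to choose a gel that separates the extensions.

3. Prepare complete, release-factor-free and eEF1A-free reactions. The third defines failed synthesis.

4. Measure luminescence and blot for the N-terminal HA tag from each tube. Higher bands after release factor omission indicate dependence. Examine whole lanes, because the product may be scattered.

5. Add RNase A to an aliquot, since extended protein keeps its shift and peptidyl-tRNA loses it. A neutral-pH gel preserves the tRNA linkage, and a known stalling construct verifies detection.

6. Blot reaction-sized amounts of cell-derived components for both factors against standards down to one fiftieth of the working dose. Bright reactions alone do not prove contamination.

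7. Verify the pattern with another protein and record the magnesium concentration and incubation time. Findings differ between laboratories, and these conditions may affect miscoding.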